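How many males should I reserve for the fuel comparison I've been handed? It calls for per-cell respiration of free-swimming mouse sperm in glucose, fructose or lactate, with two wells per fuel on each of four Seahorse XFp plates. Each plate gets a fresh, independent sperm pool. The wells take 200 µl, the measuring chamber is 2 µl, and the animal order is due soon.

The order depends on cells per well, and most of those cells will be out of the detector's range. Where only a fixed fraction of a sample registers, supplies have to cover the unmeasured remainder too.

Budgeting one million per well, as for attached sperm, would leave 10,000 in the chamber. I would order too few mice and might be unable to tell the fuels apart.

Unattached sperm give steady rates at about 8 × 10⁶ per well, with oxygen restored by mixing between readings despite the density. That means 48 million per plate, which two mice can provide, so I'll reserve eight males for four independent pools. I'll check oxygen recovery with each fuel. I also need counting time after every run, to sample 10 µl from each mixed well and divide its rate by the sperm contained in 2 µl.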